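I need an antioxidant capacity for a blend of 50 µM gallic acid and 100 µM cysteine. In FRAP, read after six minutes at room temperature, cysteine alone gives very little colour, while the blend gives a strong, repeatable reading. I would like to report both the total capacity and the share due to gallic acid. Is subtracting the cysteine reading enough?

No. At your ratio, expect FRAP to give roughly double the sum of the separate responses. Subtraction would credit that excess to gallic acid. Allowing one or two extra electrons per cysteine also tends to undercorrect, and the mechanism remains unproven. Treat the excess as assay bias, without inferring biological synergy.

First measure it under your conditions, since few compounds have been characterised. Keeping final concentrations identical alone and mixed, calculate 100 × (mixture − sum)/sum at several ratios.

For the total, use CUPRAC, which is nearly additive. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted blend. Read at 450 nm after 30 minutes.

For gallic acid's share, repeat CUPRAC with 5 moles of mercury(II) acetate per mole of cysteine, added before the reagents. Use 2.5 moles if you also want a phenolic FRAP value. The blank should stay unchanged, and the masked blend should match gallic acid alone within about 10%. Mercury is highly toxic and needs hazardous-waste disposal.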